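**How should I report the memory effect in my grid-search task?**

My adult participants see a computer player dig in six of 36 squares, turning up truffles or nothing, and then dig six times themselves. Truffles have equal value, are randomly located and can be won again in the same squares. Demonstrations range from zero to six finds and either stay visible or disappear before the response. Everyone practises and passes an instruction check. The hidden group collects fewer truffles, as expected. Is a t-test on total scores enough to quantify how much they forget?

**Best answer**

A t-test compares the scores, but it cannot tell you that forgetting separates them. Once a demonstration disappears, some adults start reproducing it exactly, empty holes and all. Practice and instruction checks do not reliably prevent this. A few such people, with every location remembered, can produce the same average as widespread forgetting.

Verify that demonstration quality is balanced between groups. Then tally each participant's omitted finds (M) and repeated empty holes (F), and plot the rates against each other. Copiers will have low M and high F.

The essential step is to classify individuals. Flag responses identical to the demonstrated set, skipping six-find trials, where that is the best move. Also flag responses sharing no square with it, skipping zero-find trials. Count either behaviour as habitual if it occurs on half or more of a person's eligible trials. Compare the proportions across groups, and make sure your conclusion survives other cutoffs suggested by the histogram. Expect a minority, but the evidence on prevalence is narrow, so rely on your own estimate.

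Two checks help. Someone who recalls only the h finds and guesses the rest matches the set with probability 1/C(36−h, 6−h), with C denoting combinations. For four finds that is 1/496, so frequent matches are not luck. Also graph errors by number of demonstrated finds. Copying hurts most after bad demonstrations and costs nothing after flawless ones, while forgotten finds cause omissions even then.

Now convert errors into expected truffles lost, (1−p)M + pF, with p the chance of a truffle in an undemonstrated square. Give the group difference overall, among habitual copiers and without them. If little remains without them, the gap points to that subgroup. Present this as description, because your manipulation affects who joins it.

Finally, copiers might be saving effort, treating the game as a recall test, or remembering holes without their contents. Separate location and outcome probes, plus a question about their aim, will help distinguish these.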